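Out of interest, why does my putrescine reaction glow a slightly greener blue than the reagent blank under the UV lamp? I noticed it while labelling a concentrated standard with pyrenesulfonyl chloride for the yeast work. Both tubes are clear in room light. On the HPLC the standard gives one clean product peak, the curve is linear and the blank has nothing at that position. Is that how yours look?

That is how I'd expect them to look, and the likely reason is excimer fluorescence. Putrescine has two amino groups, so it picks up two pyrene labels. Its flexible chain lets an excited pyrene pair up with its neighbour, and the pair emits a broad band at longer wavelengths, roughly 450 to 520 nm. The blank contains mostly hydrolysed or unreacted reagent, with one pyrene per molecule, so its glow is the violet blue of the monomer, around 380 to 400 nm.

The difference looks slight because your reaction tube also contains plenty of that monomer, and your eye blends the two. Both tubes are clear in room light because these compounds absorb mainly in the UV. With one clean product peak, a linear curve and nothing in the blank, there is nothing to fix.

The effect could be useful for your yeast extracts. If you aren't already detecting the excimer, try excitation near 350 nm and emission around 480 to 490 nm, then scan the product peak to find the maximum. That favours putrescine and the other polyamines over singly labelled amines and excess reagent, although lysine and ornithine can also take two labels. Keep the mobile phase and column temperature consistent between standards and samples, since both affect excimer intensity.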